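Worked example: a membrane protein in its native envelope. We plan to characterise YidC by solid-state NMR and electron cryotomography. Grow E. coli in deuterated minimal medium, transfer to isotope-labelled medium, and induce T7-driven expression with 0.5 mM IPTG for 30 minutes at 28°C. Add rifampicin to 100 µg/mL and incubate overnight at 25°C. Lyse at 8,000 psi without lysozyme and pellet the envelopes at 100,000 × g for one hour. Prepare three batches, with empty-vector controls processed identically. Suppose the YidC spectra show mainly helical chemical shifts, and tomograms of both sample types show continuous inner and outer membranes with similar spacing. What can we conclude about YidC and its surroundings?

One thing to weigh is whether a night in rifampicin alters the envelope. The empty-vector cells receive it too, so agreement between samples cannot exclude a shared change. However, rifampicin targets host RNA polymerase, with no direct attack on membranes or peptidoglycan, and omitting lysozyme preserves the wall that supports the envelope. To undermine your reading, the treatment would have to disrupt the bilayers or their arrangement. Continuous, paired membranes are direct evidence against damage on that scale. Shifts in lipid or partner-protein abundance are plausible, but unlikely to change YidC's secondary structure.

The other question is whether the signal comes from membrane-embedded YidC, since the spin would also collect aggregates. Rifampicin directs protein labelling largely towards the T7 product, and the empty-vector spectra reveal the remaining background. Aggregates would have to supply much of the signal to mislead you. That is unlikely with cool expression and mainly helical shifts, since inclusion bodies tend to give broad signals with more beta character.

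You can reasonably conclude that YidC is predominantly helical, consistent with its expected membrane-inserted fold, in envelopes that retain their native-like two-membrane organisation. Its overexpression has not detectably changed membrane continuity or spacing. That supports using these preparations to study YidC in its own cellular membrane, although these measurements do not establish its detailed tertiary structure, its activity or an unchanged envelope composition.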